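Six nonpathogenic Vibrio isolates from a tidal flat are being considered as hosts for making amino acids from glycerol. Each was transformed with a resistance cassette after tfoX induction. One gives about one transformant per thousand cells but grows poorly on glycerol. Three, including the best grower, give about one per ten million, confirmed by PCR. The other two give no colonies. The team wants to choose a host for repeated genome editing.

Retest the isolates with qstR placed behind tfoX in one inducible operon before discarding any or deleting the nuclease gene dns. The reason follows from what produces a colony.

If N viable cells are screened, the expected count is roughly K = N × p × s. Here p is the fraction with working uptake and integration machinery, and s is the chance that such a cell acquires intact donor and incorporates it. Thus K/N estimates p × s, and a blank plate is reported as below 1/N.

The factor p depends on TfoX and QstR together, because comEA, comEC and comM need QstR. The original screen supplied only TfoX, so its ranking partly reflects native QstR supply. Protecting donor from Dns improves s but cannot repair p. Supplying qstR alone also falls short, since TfoX remains necessary.

To expose the regulatory effect, hold the donor at 300 ng with strain-matched 3 kb arms. Compare empty vector, tfoX and tfoX-qstR in replicate, using the strong isolate as a control. Since the factors multiply, compare log10(K/N). A rise of two units is a hundredfold gain and suggests that QstR was limiting. The three weak isolates are the best prospects, because their machinery demonstrably can work. The strong isolate should gain little, and the negative pair may remain negative.

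If frequency stays low, consider what else controls p. Weak fluorescence from a LuxR-responsive reporter in dense culture suggests a locked low-density state. Only then try deleting luxO, and recheck growth and amino acid output, because its effects are broad.

For remaining failures, measure competence transcripts with and without inducer, since gene presence cannot establish p. Widespread failure to induce argues for another host. Normal induction points toward s, so examine degradation by Dns.

These rescues rest on little evidence, and their merit relative to dns deletion is unknown. Let the retest decide. Finally, K counts only one marker, so measure the fraction of resistant colonies carrying an unselected edit before committing to multiplex work.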